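How can something small enough to pass a filter fail to come through?

Peptides in wound fluid are collected through a membrane that holds back large proteins. With urea alone, many go missing, probably clinging to those proteins or the membrane, and the fluid seems less diverse than it is. Adding acid or a suitable surfactant beforehand improves recovery.

Ocean scientists meet a similar problem when screening large plankton out of water. A cartridge rated at twenty times a bacterium's width can still remove many bacteria, probably by entangling them in its depth. Both separations take away material that everyone expected to pass.

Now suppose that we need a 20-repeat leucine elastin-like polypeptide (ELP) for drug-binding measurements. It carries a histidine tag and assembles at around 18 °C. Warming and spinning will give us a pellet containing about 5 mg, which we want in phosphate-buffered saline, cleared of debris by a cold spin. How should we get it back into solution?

Here too, we are about to trust a separation to let our target through. If the target travels with the bulky material, cleaning removes it. The cold spin is our filter, and undissolved ELP corresponds to the stranded peptides and bacteria. We would lose product and perhaps dismiss the construct as a poor producer. Marine workers can choose a coarser cartridge, but we need free chains, so we must act before separating, as with wound fluid.

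No analogy would tell you this next fact. Short, hydrophobic ELPs can stay aggregated well below their assembly temperature, although longer versions redissolve readily. Not every lab finds this, so check. Warm only long enough to aggregate, and chill the pellet immediately. Add more than 12.5 mL of ice-cold buffer, to stay below 0.4 mg/mL. Bath sonicate on ice, starting with 30 minutes. Spin a small portion and compare pellet and supernatant on a gel. If product still sediments, add cold buffer and sonicate again before spinning the batch.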